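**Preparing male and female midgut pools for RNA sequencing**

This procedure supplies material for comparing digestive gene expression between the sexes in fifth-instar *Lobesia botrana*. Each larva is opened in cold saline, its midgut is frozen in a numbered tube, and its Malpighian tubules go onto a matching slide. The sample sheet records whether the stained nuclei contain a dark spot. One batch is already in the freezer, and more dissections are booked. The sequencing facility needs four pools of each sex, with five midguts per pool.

1. **Identify the gonads before discarding each carcass.** Look dorsally, around the fifth abdominal segment, for testes or ovaries, and label the tube accordingly. This step decides whether the comparison is valid. The nuclear spot consists of W chromosome copies, and although it is clear in third-instar females of this species, it becomes tiny or absent in large fifth-instar nuclei. A flawless slide without spots can come from a female.

2. **Never fill a male pool from negative slides.** Hidden females would shrink real expression differences and make female-specific transcripts appear in males. Once tissues are combined, relabelling cannot repair the pool.

3. **Reread the slides from the frozen batch.** Examine many nuclei beside fifth-instar controls sexed by their gonads. Accept even a small spot as female if it appears consistently. Smaller nuclei deserve a look, although this rescue is untested and finding nothing settles nothing.

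4. **Mark the remaining tubes as undetermined and hold them back.** They contain the males and an unknown share of the females. A correction for missed females can estimate a batch's composition, but it cannot tell you which tube is which.

5. **Build both sets of pools from the new dissections.** Comparing old females with new males would confound sex with batch. Leave out any larva whose gonads you could not identify.

6. **Use younger larvae only if the biological question allows it.** Third instars have lower-ploidy nuclei that are easier to score, but their gene expression may differ. Give their tubules a brief Carnoy fixation followed by 1.5% lactic acetic orcein. Confirm that independently sexed females of that age reliably show the spot before treating negatives as male.

7. **Record the instar and the evidence for sex beside every tube.** Equal numbers of positives and negatives do not verify the labels, and a check made at one stage or in a related moth does not carry over.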